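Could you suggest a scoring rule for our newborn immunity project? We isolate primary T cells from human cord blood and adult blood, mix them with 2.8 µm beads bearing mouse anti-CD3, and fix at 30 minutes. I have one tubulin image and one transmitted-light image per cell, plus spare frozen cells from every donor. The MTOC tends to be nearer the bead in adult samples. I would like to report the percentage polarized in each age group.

Your 2.8 µm beads stand out, because primary human T cells can partly or completely engulf them within minutes. An enclosed bead can end up by the MTOC without a surface synapse, so your age difference could reflect uptake. Your present images cannot reliably separate the two.

**Locate the beads first.** Thaw cells from both groups and stimulate for 15 minutes, adding a 30-minute sample to check your earlier conditions. Fix, then apply fluorescent anti-mouse IgG before any detergent. Only exposed beads will label. Wash, permeabilize, add phalloidin and rabbit anti-tubulin, and collect z-stacks. Report the proportion engulfed or deeply wrapped for each donor. Laboratories differ in the uptake they report, and the effect of bead size is unmeasured, so larger beads would need this check too.

**If uptake is rare, keep the beads.** Score confirmed surface contacts at 15 minutes. For 4.5 µm beads, the rule is an MTOC less than 4 µm from the bead's center, or 1.75 µm from its surface. The same surface gap with yours gives 3.15 µm from the center.

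**If uptake is common in either group, move both to a flat surface.** The cells left after exclusions may not represent their donors.

1. Prepare glass wells with 25 µg/ml anti-mouse IgG at 37°C for an hour.
2. Keep cells on ice with 1 µg/ml mouse anti-CD3 for 20 minutes.
3. Let them settle in the wells at 37°C for 15 minutes, add warm 4% paraformaldehyde, and stain as above.
4. Image random fields in approximately 0.2 µm slices, including every cell, with a minimum of 70 per condition.
5. Count MTOCs that are both centered and at the glass in xz and yz.
6. Base any threshold on non-activating adhesive wells, and give MTOC height as a fraction of cell height.

Meanwhile, describe your finding as proximity that engulfment could explain.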